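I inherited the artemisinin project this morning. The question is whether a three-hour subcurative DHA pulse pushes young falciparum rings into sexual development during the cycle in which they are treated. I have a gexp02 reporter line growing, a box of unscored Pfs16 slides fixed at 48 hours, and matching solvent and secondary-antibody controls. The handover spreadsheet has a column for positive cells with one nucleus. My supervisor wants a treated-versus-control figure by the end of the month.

What would a positive cell prove? It contains Pfs16, but DHA-treated rings can show more of that staining without producing detectably more gametocytes. My controls cannot separate those outcomes, and an arrested asexual parasite may have one nucleus too. These slides cannot establish induction alone.

I need fresh cultures that I can follow until shape settles the matter. I'll pulse on day 0, wash, and block multiplication with N-acetylglucosamine, checking in unblocked wells that most parasites survive. Each arm gets its own parasitaemia count on day 1, before rupture. On day 4 I'll score Giemsa smears for unmistakably elongated or D-shaped gametocytes per red cell. I'll plot 100 × that gametocytaemia / day-1 parasitaemia, with raw gametocytaemia beside it to expose denominator effects.

Could DHA delay or kill real converts? Later smears of both arms will address delay, and an early gexp02 reading will help with death.

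The concern rests on little evidence, so I'll also stain egress-blocked aliquots and compare fold changes. I'll write "increased conversion" only if shape or gexp02 supports it.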